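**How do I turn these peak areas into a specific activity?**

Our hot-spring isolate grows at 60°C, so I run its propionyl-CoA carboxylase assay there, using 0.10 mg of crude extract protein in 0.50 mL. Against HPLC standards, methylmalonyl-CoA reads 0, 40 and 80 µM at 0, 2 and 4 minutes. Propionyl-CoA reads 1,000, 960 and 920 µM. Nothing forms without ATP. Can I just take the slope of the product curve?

Yes, the slope is the right measure here.

Thioester peaks understate activity when warm lysate cleaves the product to CoA and its free acid during the incubation. In that case, the product curve flattens or never rises, and more substrate disappears than you recover as product. Your propionyl-CoA falls by 80 µM while methylmalonyl-CoA rises linearly by 80 µM. With that balance closed, no appreciable product is being lost, so you need neither a decay correction nor a separate methylmalonate measurement.

Specific activity equals the slope multiplied by the reaction volume and divided by the protein mass. Your slope is 20 µM per minute, which is 20 nmol per mL per minute. Multiplying by 0.50 mL gives 10 nmol per minute, and dividing by 0.10 mg gives **100 nmol per minute per mg**, or 0.10 U/mg.

The blank without ATP leaves nothing to subtract, and 8% substrate conversion is reasonable for an initial rate. As with any enzyme assay, confirm that halving the protein halves the slope, repeat with independent extracts, and state the temperature and pH.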